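ChIP-seq is meant to locate a protein on DNA by sequencing the fragments that an antibody captures. I read that some sites yield extra DNA even before capture, probably because they fragment more readily, and so show false peaks. Any signal can mislead when groups start with unequal backgrounds.

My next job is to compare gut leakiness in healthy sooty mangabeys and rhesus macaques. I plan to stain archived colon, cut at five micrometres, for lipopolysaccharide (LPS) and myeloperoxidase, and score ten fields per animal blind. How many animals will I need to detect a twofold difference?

My groups may start unequal too. The species correspond to the sites, and retained LPS and resident phagocytes to the extra DNA. Whichever species has more would look leakier, and extra animals would only make me surer of it.

For mangabeys this is just a suspicion. But healthy African green monkeys outstain healthy rhesus on both markers, matching some chronically SIV-infected rhesus, despite intact epithelium and nearly LPS-free peripheral nodes. These stains can't rank barriers across species. I'll treat them as separate baselines, and run a pilot measuring claudin-3 breaks along three or four epithelial stretches per animal, plus LPS in axillary nodes. My sample size will come from the variation between animals in those two measures.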